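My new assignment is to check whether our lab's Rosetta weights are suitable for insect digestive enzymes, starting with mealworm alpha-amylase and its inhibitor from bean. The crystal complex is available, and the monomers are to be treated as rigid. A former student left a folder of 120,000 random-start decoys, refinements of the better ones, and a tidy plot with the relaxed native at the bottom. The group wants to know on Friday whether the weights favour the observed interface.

That plot would look just as tidy if a deeper funnel existed and nobody had landed in it. Refinement only captures poses within about 3–4 Å interface RMSD, and short searches barely leave their starts. Reworking the folder, whether by polishing clusters or comparing halves, can't reveal what it lacks. The essential job is to generate new competitors by replica exchange.

1. I'll set up low-resolution, rigid-body replica-exchange Monte Carlo in RosettaScripts with unbiased moves. A pilot scan will give me three temperatures, the coldest mostly bound and the hottest mostly unbound, with overlapping energies and about 25% swap acceptance.

2. To stop drifting, I'll apply a harmonic penalty beyond a centre separation of R1 + R2 + 8 Å, each R being that partner's largest centre-to-surface distance.

3. I'll run four randomly started simulations of five million steps, attempting swaps and saving every 1,000 steps. Two will have the contact reward capped at −10 units, since uncapped scoring overfavours large interfaces and capping erases local differences.

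4. I'll remove the hottest level and poses with interchain scores above +10, then refine all the remainder, because coarse rankings are unreliable.

5. For the reference, I'll superimpose the same monomers on the crystal complex and run 1,000 identical refinements.

6. I'll plot interface energy, meaning complex minus separated partners, against interface RMSD. Decoys below both the reference's median energy and its 75th-percentile RMSD will count as native recovery.

7. I'll look for repeated binding and unbinding, agreement between runs, and dense funnels. Isolated low points suggest undersampling.

On Friday, a clearly deeper false basin means failure, though I'll check the native for clashes that backbone movement would relieve. Convergence with the native clearly lowest means a pass, and anything else is inconclusive. A pass stays provisional, as the coarse score can steer away from all-atom minima and the false-pass rate is unknown.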